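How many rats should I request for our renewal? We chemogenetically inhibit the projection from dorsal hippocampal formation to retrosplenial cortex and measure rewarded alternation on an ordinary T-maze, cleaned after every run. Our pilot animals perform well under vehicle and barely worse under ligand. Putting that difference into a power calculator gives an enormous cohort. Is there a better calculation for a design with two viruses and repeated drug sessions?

Revisit the effect size before the calculation, because your task may be shrinking it. Partly inhibited rats can alternate by remembering an arm's appearance or texture, both of which survive cleaning. You could be budgeting to detect only what remains after compensation.

Add a condition that makes every cue on the apparatus unreliable. Use a rotatable four-arm cross with north blocked. Run the sample from south, remove the rat, and turn the maze 90° or 180°, varying angle and direction unpredictably. Reblock north, start from south, and bait the side of the room opposite the sample. Turning your existing T would move the start and change the task.

Give at least four drug-free sessions of this, confirm that controls are comfortably above chance, and pilot both versions with equal delays and handling.

Then compute each rat's ligand-minus-vehicle difference and power a two-sample comparison of those differences between viruses, using a conservative effect. Showing that the tasks differ requires powering the three-way interaction too. Evidence for the added sensitivity is limited to one laboratory, so let your own pilot guide the request.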